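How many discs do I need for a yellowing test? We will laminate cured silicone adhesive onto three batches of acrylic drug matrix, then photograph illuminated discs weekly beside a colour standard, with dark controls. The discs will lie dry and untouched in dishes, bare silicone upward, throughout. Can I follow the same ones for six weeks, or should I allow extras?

Drifting camera exposure is the obvious worry, but your colour standard covers that.

Less obviously, you are relying on one ready-made layer staying on another. Weak joins can open when washed or tugged, after which you would be photographing a different surface. Separately cured silicone grips acrylic poorly and can remain on skin when a patch is removed, which is why wearable versions are coated wet and cured on the dried matrix.

That failure needs a force, however, and your discs meet no skin, no liquid and no liner to be stripped off. Laminate them as intended and follow the same discs, with no extras for delamination. Three lit and three dark per batch is a reasonable start. Treat the weeks as repeated measurements and the batches as your independent replicates.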